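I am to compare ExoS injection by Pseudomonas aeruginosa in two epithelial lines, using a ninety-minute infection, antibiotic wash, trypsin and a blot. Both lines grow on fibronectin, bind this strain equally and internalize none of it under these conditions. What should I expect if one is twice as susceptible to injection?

I would be naming a whole signal after one contributor, which inflates it if others are present. RNA counts can do that to a peptide's rank, by including abundant reads from an untranslated tail.

The extra contributor in this kind of blot would be bacteria inside the cells. Their effector escapes trypsin, so a line that swallows more can probably look better injected even at equal binding. But that needs bacteria to get inside, and in my lines none do. The second source is absent.

I will run the ordinary protocol, load equal cell equivalents and keep the exposure linear. I expect roughly twice the signal in the more susceptible line, and can reasonably read that as injection.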